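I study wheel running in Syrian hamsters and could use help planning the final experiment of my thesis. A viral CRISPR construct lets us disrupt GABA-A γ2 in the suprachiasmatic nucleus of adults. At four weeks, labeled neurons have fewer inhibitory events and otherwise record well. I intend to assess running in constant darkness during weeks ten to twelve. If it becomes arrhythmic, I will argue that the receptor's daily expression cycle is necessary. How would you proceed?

The standard plan is to validate early and assume the cells remain alive, but that leaves you unable to distinguish altered signaling from a lesion. Destroying this nucleus also makes hamsters arrhythmic. Adult γ2 loss can kill mouse paraventricular neurons by weeks eight to twelve despite good recordings at four. That mainly qualitative evidence does not settle what happens in your nucleus.

Make survival your first priority. Take brains at four, eight and twelve weeks for cleaved caspase-3 staining and neuron counts that ignore the viral label. Include a control-guide vector to detect toxicity. Record running throughout, and compare when rhythms weaken with when cells degenerate.

To test the expression cycle, disrupt the native gene in adults while supplying a guide-resistant, constantly expressed copy to the same cells. Confirm that protein is steady and near normal at four circadian times, that inhibitory currents persist without a day–night difference, and that neurons survive through week twelve. Arrhythmia under those conditions would support your argument.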